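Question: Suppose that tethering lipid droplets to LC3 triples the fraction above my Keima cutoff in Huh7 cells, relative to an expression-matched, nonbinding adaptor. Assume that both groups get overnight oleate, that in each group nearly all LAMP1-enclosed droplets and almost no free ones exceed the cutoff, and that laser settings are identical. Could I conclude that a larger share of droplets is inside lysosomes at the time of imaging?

Best answer: Your readout relies on the same compartment that your treatment fills. Whenever an intervention can disturb the step that creates a signal, the groups may be detected with unequal efficiency. With forced lipophagy, lipid probably weakens lysosomal acidification, so Keima can miss delivered droplets and understate induction. A pH 4.5 clamp wouldn't reveal that.

For this to happen, though, there must be a sizeable population of droplets inside lysosomes but below the cutoff. You specify that nearly all enclosed droplets pass in both groups, judged by a membrane marker that doesn't depend on pH. That leaves very few to be missed. Exocytosis could affect a cumulative total, but your claim concerns present location.

So yes, you could. Apply your single cutoff, report the fractions without correction, and conclude that tethering increases the share of droplets residing in lysosomes.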